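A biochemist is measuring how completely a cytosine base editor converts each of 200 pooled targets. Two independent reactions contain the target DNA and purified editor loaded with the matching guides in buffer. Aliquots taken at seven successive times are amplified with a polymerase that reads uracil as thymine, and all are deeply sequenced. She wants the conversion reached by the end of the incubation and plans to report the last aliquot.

Start with what a read samples. Suppose group i initially contributes n_i copies of a target, multiplies by a factor w_i, and has an edited fraction e_i at collection. The expected fraction of edited reads is

f = Σ(n_i × w_i × e_i) / Σ(n_i × w_i).

Permanent edits do not guarantee that f rises. If the groups with little editing multiply fastest, f can fall, and increasing every n_i changes nothing because the common factor cancels. This is a plausible reason why dividing cells with a constitutive cytosine editor can show less editing after about three weeks despite high coverage. For such cultures, one locates a stable period with a time course and pools its reads.

Here, however, the DNA is in buffer. Nothing replicates during the incubation, so every w_i equals 1 and f is simply the fraction of molecules converted. Apart from sampling noise, it should rise or level off.

Her plan is right. She should divide converted reads by total reads for each target and position in the last aliquot, then confirm that the two reactions agree.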